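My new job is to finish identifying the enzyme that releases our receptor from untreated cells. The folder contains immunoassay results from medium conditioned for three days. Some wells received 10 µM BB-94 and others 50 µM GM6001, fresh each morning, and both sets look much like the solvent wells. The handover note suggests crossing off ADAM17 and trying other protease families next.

Those doses look convincing, but this is slow, basal release, which can survive both drugs while still depending on ADAM17. Nobody knows why, and the evidence is too thin to say how often. Showing that our stocks block a phorbol response would not settle it, since that tests a different cleavage event.

So I need to remove the enzyme. Transient siRNA might fade, so I will use two separate lentiviral shRNAs and a non-targeting control. After selection and recovery, I will collect medium for 72 hours, blotting for ADAM17 on the first and last days. I want three biological replicates and two isolates at minimum. My effect size is 1 − (knockdown ÷ control), after correcting for cell number.

Alongside that, I will overexpress TIMP-1, TIMP-2 and TIMP-3 individually. A response to TIMP-3 alone would fit ADAM17, provided caspase-3 shows the cells are not dying.

If both hairpins cut release, ADAM17 stays. I can cross it off as a major contributor only if depletion is strong and my confidence interval rules out a meaningful drop.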